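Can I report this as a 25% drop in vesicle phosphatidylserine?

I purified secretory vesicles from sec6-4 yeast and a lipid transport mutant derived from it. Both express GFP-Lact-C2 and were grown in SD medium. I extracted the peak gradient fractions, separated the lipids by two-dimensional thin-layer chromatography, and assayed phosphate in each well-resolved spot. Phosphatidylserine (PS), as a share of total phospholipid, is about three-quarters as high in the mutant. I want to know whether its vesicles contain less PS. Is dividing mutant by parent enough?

Yes, the direct ratio is right for your measurement.

It would be misleading if you were estimating exposed PS from Lact-C2 fluorescence. Vesicles with no PS still carry some probe signal, and after growth in SD this can be a large part of the parent's reading. In that assay, you must subtract the signal of PS-free cho1Δ vesicles grown in the same medium before comparing strains.

Your numbers, however, come from phosphate in separated lipid spots. Probe fluorescence never enters them, so you can proceed as usual.

1. Confirm that you extracted comparable vesicle fractions. Each strain should have a phospholipid peak that coincides with the cargo Pma1 and is absent without the temperature shift.

2. Identify the PS spot against a standard, and check that the phosphate readings lie within your standard curve.

3. Subtract the ordinary reagent and silica blank, if you have not already done so, and convert the readings to amounts of phosphate.

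4. For each preparation, divide the phosphate in the PS spot by the summed phosphate in all the phospholipid spots.

5. Divide the mutant's value by that of the parent prepared alongside it. A ratio of 0.75 means that the PS share is 25% lower.

6. Repeat the calculation for independent preparations, and report the mean ratio with a confidence interval. Running one extract on several plates does not provide independent replicates.

If the interval supports a decrease, you can write that PS makes up about a quarter less of the vesicle phospholipid in the mutant. Describe this as total PS, because extraction pools both leaflets of the membrane. It does not tell you how much faces the cytosol, but it answers your question about what the vesicles contain.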